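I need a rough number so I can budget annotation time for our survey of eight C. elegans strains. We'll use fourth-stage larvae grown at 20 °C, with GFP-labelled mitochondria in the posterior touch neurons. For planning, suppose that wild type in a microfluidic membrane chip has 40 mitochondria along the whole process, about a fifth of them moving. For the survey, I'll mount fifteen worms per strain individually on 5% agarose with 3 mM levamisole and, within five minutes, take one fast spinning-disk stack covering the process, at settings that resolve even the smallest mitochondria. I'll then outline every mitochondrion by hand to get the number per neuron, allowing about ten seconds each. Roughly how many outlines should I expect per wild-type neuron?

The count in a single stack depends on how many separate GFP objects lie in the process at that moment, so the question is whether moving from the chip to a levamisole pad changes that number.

Extra or missing objects could arise in the image or in the neuron itself. In the image, a change in motility in either direction would matter if moving mitochondria were blurred, overlooked or recorded twice. Here the stack is fast, covers the process and resolves the smallest ones, so each should appear once whether it is moving or still. Muscle contraction might bring neighbours closer, but 40 mitochondria along a few hundred micrometres are several micrometres apart on average, and only occasional pairs should merge optically.

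In the neuron, fragmentation could add objects, which would be a concern with a respiratory poison or prolonged mounting. Levamisole paralyses through acetylcholine receptors on muscle, and each worm is imaged within five minutes. That gives little reason to expect substantial fission, and little time for traffic to or from the cell body to shift the total.

The chip figure should therefore carry over well enough for budgeting, although individual worms will vary. Expect about 40 outlines per wild-type neuron, including the motile mitochondria, or just under seven minutes of annotation. At one neuron per worm, that is 100 minutes for fifteen animals and about 13 hours for eight strains with similar counts.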